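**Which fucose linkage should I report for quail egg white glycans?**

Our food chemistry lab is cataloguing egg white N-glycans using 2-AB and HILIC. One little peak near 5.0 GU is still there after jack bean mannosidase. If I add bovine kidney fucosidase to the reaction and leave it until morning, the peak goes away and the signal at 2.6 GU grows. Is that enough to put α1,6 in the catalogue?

**Best answer**

You haven't yet shown that there is a fucose to link. Man3GlcNAc2 with one additional GlcNAc elutes around 5.0 GU, and your fucosidase may contain up to roughly 0.2% β-N-acetylglucosaminidase. If that removes the extra residue overnight, mannosidase finishes the job, giving the same Man1GlcNAc2 at 2.6 GU that a fucosylated glycan would.

Split your sample into an untreated control and three single-enzyme reactions, using glucosaminidase, mannosidase and fucosidase. A move to about 4.3 GU with glucosaminidase identifies a GlcNAc cap. Pay attention to which enzyme causes the move, as defucosylation gives a similar step.

Then get the starting peak's composition by MS. Fucose accounts for 146.06 Da and GlcNAc for 203.08 Da, and you could have both. Pursue linkage only if fucose appears. Until then, catalogue it as "fucosylation not established," using its undigested area.

The case against the enzyme is circumstantial, so read its certificate and see whether it trims a fucose-free, GlcNAc-ended standard under your exact conditions. If so, repeat with a recombinant version.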